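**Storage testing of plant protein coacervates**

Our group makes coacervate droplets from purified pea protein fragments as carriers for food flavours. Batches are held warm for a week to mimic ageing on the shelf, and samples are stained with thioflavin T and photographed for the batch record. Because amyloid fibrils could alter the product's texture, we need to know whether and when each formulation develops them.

1. Never pass a batch because its droplets look unchanged. Fresh droplets can stain and keep their appearance while fibrils form.
2. Record whole-well dye fluorescence from mixing, subtracting a protein-free blank, because this captures signal throughout the sample.
3. For a sustained rise, log the time midway in signal between the initial reading and the plateau. This half-time lets you rank formulations.
4. Confirm new, unbranched fibrils by electron microscopy of fresh and stored material, since fluorescence alone is inconclusive. Check flat-reading batches too, as some fibrils stain poorly.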